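Does a consistent result have to be a faithful one? Stain Russian sturgeon sperm with Diff-Quik, a common kit, and their heads swell despite having been fixed. Nobody knows why. Following the schedule exactly on every slide simply gives an overestimate on every slide.

Fix sea urchin embryos routinely, and the signalling protein Ephrin dependably appears on cell bodies in the correct tissue. Most of it actually lay on fine threads that the procedure failed to keep. The two cases share a logic, if not a mechanism: repeating a preparation cannot expose what that preparation changes.

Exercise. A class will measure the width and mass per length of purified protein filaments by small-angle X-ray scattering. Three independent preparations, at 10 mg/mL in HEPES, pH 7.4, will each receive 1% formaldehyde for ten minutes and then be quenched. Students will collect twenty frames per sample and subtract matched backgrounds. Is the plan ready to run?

Solution. All the samples pass through the same chemistry before anyone measures them. If it shifts or damages material, it will do so each time, and agreement will look like accuracy. The three preparations are the identical slides, and the filaments' order is as vulnerable as the embryo's threads.

Those cases cannot tell us the direction of error. That is a particular fact about purified proteins: 1% formaldehyde can aggregate them and disrupt their assemblies within ten minutes. The class could report filaments that are too large, too heavy and too irregular.

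Revise the plan to use BS³, which at 1-10 mM leaves curves essentially unchanged for up to an hour. Add it fresh at 1 mM, wait 30 minutes, and quench with 20-50 mM Tris, pH 8. The fallback is 0.1% formaldehyde for 10-20 minutes, quenched with 500 mM Tris, pH 8. Measure an untreated aliquot too, and discard any condition that blurs its oscillations or raises intensity at q below about 0.5 nm⁻¹.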